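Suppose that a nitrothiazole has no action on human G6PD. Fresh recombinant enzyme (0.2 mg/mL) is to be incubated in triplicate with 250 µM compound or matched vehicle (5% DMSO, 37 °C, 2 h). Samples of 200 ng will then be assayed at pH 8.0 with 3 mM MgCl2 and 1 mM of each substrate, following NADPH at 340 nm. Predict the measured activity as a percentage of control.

G6PD activity is read from the rate at which absorbance at 340 nm rises as NADP+ is reduced. Nitrothiazoles can absorb in this region, so it is worth working out how much compound reaches the assay. At 0.2 mg/mL, 200 ng of enzyme is just 1 µL of the incubation. In a typical assay volume of 0.2 to 1 mL, the compound falls from 250 µM to about 1 µM or less. With a rough extinction coefficient of 10,000 per molar per centimetre, that adds around 0.01 absorbance units at most, and a small constant offset does not alter the slope.

The enzyme may lose some activity during 2 h at 37 °C in 5% DMSO, but the vehicle control shares that loss, so it cancels in the ratio. Both samples therefore deliver the same amount of active enzyme to near-saturating substrates and produce NADPH at the same rate.

The measured activity will be about 100% of control, within the scatter of the triplicates.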